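# Isolated nuclei stored frozen in glycerol stay smaller after dilution

When you measure the mechanics of isolated nuclei or size a device to hold them, it is natural to assume that thawed nuclei regain their fresh size in their original buffer. HeLa nuclei stored at −80 °C in 70% glycerol do not. After 100-fold dilution into their hypotonic buffer, they are about a quarter narrower and a third shorter in height than fresh nuclei.

This holds for unfixed nuclei on glass after five minutes of adhesion and a wash. Whether it extends to other cell lines, other storage media, suspended nuclei or long recovery times isn't established, so check those cases. Freezing is the likely reason, although its effect hasn't been separated from that of the glycerol.

Stored nuclei keep the qualitative mechanical behaviour of fresh ones, with a softer periphery and a stiffer core, so they remain suitable for studying that pattern. Whether storage changes absolute stiffness isn't established. Across cell lines, smaller nuclei have higher apparent moduli, scaling roughly with the inverse square of the radius. That trend cannot serve as a shrinkage correction, because size varies with cell line and also enters the modulus calculation.

Start by basing dimensions and absolute stiffness comparisons on nuclei with the same storage history. Match the measurement buffer too, because stored nuclei are sensitive to its composition. You can tell this is working if independent preparations of one line agree in size and modulus. Matching histories does not restore fresh dimensions or guarantee that different lines shrink equally.

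For modulus calculations, start by measuring each nucleus's own width optically and its height by atomic force microscopy, and use both in a contact model that includes adhesion. To check the geometry, image a few nuclei in three dimensions and look for calculated and imaged contact radii that agree within about 15%.

Before applying fresh dimensions to stored nuclei, split one isolation into fresh, glycerol-only and glycerol-frozen portions. Measure about 20 widths from each by brightfield in the same final buffer, at five minutes and again at one to two hours. If a gap persists and you are designing a device, first try multiplying fresh width by 0.74 and fresh height by 0.67. These factors are untested as design rules, so replace them with your own measurements.

Let that check decide. If there is no gap, reuse your fresh widths. If the gap closes, equilibrate longer before measuring. If it lasts, match storage histories, and try another storage medium if glycerol alone produces it.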